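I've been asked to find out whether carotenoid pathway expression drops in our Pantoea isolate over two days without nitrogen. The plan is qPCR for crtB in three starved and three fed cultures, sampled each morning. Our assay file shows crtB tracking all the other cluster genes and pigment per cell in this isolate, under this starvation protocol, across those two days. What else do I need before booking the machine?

My worry would be letting one gene speak for its neighbours unchecked. In a nitrogen-starved Microcystis strain, RNA-seq readings within the microcystin cluster go down, go up or show no detectable change while product per cell drops. But crtB is already shown to follow both its cluster and the pigment, and that validation covers my isolate, my treatment and my time window. Extra primer pairs would answer a settled question. I'll run crtB with our usual controls, compare starved with fed cultures each morning, and report it as the pathway's response.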